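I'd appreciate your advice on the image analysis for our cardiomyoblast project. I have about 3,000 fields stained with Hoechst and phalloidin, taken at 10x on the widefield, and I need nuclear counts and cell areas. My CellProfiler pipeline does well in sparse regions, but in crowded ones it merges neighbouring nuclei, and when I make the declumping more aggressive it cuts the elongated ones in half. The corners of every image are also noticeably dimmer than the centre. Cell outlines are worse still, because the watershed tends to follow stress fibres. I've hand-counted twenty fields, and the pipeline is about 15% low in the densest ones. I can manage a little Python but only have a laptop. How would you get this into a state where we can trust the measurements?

I'd switch segmentation to Cellpose and keep CellProfiler for measurements. First fix the dim corners with CorrectIlluminationCalculate, using a smoothed average across each plate per channel, and divide it out.

Run the pretrained nuclei model on Hoechst with your typical nuclear diameter, then cyto3 on both channels for outlines. These Cellpose 3 models should manage overnight to a weekend on a laptop, or use a Colab GPU. If errors persist, correct five to ten crowded fields in the GUI and fine-tune.

Keep your twenty counted fields out of training, and aim for agreement within about 5% with no density trend. Check areas against roughly 50 hand-drawn cells, excluding those touching image edges. Where boundaries are invisible even by eye, report phalloidin-covered area divided by nuclear count.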